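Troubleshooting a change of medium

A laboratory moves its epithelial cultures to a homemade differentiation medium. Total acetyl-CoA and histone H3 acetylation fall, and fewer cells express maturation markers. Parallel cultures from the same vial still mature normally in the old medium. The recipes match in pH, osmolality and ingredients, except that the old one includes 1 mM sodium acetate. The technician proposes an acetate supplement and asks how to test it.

Acetate is an unreliable rescue when it must stand in for blocked citrate export or cleavage, because acetyl-CoA from another source may not support the same fate decision. Here neither step has been blocked. The cells lost acetate itself, so adding it restores their original supply, and the proposal is sound.

Add 1 mM sodium acetate to the new medium, keeping pH and osmolality matched. Run it beside the unsupplemented and old media, and compare histone acetylation and maturation markers at the usual times. Adopt the supplement if both recover.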